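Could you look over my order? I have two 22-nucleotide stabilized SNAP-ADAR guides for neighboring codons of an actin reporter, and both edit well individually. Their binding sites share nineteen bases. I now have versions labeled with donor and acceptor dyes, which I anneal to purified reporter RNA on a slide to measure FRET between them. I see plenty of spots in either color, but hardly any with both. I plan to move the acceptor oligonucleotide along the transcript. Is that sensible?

A hasty answer would tell you to keep both sequences because overlapping guides can edit together, and you would still have almost no FRET pairs.

That advice belongs to editing in cells expressing SNAP-ADAR. Short guides there appear to visit the RNA and leave, while their edits remain. Two guides can therefore use the same bases at different times, and assuming that they compete can prompt needless redesign.

Your signal requires both dyes on one RNA at the same moment. Taking turns produces nothing you can measure, and both oligonucleotides cannot pair with those nineteen bases at once. Mutual exclusion is the natural reading of your spots, so go ahead.

1. Move the acceptor to an adjacent site sharing no bases with the donor's site.
2. Put the dyes near the facing ends, with a small gap, so that they lie within transfer distance.
3. Confirm that each oligonucleotide binds alone.
4. Anneal both and measure colocalization and FRET, using donor-only and acceptor-only slides to correct for bleed-through and direct excitation.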